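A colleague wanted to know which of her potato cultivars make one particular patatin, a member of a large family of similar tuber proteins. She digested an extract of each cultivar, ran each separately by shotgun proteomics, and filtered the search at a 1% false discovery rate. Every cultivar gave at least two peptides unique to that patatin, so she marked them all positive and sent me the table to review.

These calls are premature, because cultivars lacking the gene can still yield several of its unique peptides. Demanding zero peptides might never identify a negative either. She should pool the residues covered by exclusive peptides in any cultivar, then plot each cultivar's percentage coverage of that region against those peptides' mean abundance. Nearly complete coverage with strong signal supports presence, patchy traces mean probable absence, and anything else stays unresolved. If she later mixes cultivars in tandem mass tag batches, even negatives can look fully covered, so she should compare intensities against known negatives in the same batch and confirm independently.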